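A system that is disturbed once often starts to recover before it is measured. In pregnant rats, the aortic clip customarily used to reduce uterine blood supply almost halts downstream flow when fitted. Days later the deficit appears moderate, probably because the circulation adapts.

Similarly, when enzyme is added to certain lipid drug formulations to mimic digestion, the aqueous drug concentration collapses within minutes and then climbs partway back. In both cases, the final reading understates the initial change.

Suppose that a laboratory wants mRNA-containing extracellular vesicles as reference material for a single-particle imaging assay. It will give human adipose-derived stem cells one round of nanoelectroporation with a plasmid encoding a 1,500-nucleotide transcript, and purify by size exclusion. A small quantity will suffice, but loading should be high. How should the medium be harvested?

Poration, like the clip or the enzyme, is an abrupt disturbance whose largest effect may soon pass. The passing effect here is cargo loading, which probably subsides as the cells recover. Because medium accumulates vesicles, a late harvest dilutes the peak, yielding a needlessly weak reference.

The timing must be learned by measurement. In these cells, vesicle and cellular mRNA both peak near 8 hours. Vesicle mRNA then falls rapidly, although particle release peaks near 12 hours and expression stays high. Collect 4-hour fractions from poration onward, and calculate summed copies over summed particles for each stopping time. A 0–16 hour window covers both peaks, but for this purpose test ending at 8–12 hours.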